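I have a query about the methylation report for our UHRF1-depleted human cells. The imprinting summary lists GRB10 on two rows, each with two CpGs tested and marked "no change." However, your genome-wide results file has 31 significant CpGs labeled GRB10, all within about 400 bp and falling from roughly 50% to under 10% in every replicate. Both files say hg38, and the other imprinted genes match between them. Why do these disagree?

The likeliest explanation is that the summary's intervals miss most of the GRB10 control region, so please disregard its "no change" for now. A reproducible fall from 50% to under 10% across 31 CpGs strongly suggests loss of imprint methylation.

I haven't yet confirmed the cause, but there are three candidates:

- The annotation may split or truncate the region, leaving the 31 CpGs between or just beside the two intervals, where a strict overlap discards them. Catalogued boundaries are approximate even on the right build, and conversion from an older build can also split them. This best explains two tiny rows at just one gene.
- The rows may represent other sites in GRB10, such as array-derived intervals, and need replacing with the full control region.
- The 31 CpGs may lie elsewhere in the gene, since gene labels only reflect overlap or proximity and UHRF1 depletion lowers methylation widely. Their 50% baseline makes this less likely, but both files would then be right.

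The quickest check is to view both rows and all covered CpGs, significant or not, in IGV alongside the published hg38 GRB10 germline DMR, including the gap and 1 to 2 kb flanks. If the 50% baseline and severe loss run through the gap or past an edge, the intervals should be merged or extended to where that pattern or coverage ends. The summary then needs recalculating over all adequately covered CpGs, showing original and revised scores. Allele-specific data from control cells would confirm that the added stretch is imprinted. If the rows already span the 31 CpGs, the fault is in the summary's filtering or overlap step.

The other intervals should also have their gaps and flanks checked before the report is reissued, because a truncated region can still give a matching call.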